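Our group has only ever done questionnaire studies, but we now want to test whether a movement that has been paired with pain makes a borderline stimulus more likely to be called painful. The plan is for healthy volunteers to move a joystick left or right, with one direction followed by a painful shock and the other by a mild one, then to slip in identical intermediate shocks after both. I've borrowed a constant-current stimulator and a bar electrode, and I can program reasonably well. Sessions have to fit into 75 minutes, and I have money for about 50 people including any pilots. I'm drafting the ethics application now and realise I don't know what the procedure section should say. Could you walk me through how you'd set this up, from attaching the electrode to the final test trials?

I'd use a within-person design, with eight pilots and 42 participants, giving 80% power for an effect of about d = 0.45.

1. Screen and consent (10 minutes). Exclude pregnancy, heart conditions, implanted devices, neurological disorders, chronic pain and current analgesics.
2. Attach the gelled electrode to cleaned, intact skin on the moving wrist, and practise the movements (10 minutes).
3. Calibrate (15 minutes). Raise 2 ms pulses from 0.5 mA in steps of about 0.5 mA, twice. Choose a clearly nonpainful level and a painful but tolerable one, then find the 50% painful point with 20 to 30 computer-triggered staircase trials. Letting volunteers adjust the current themselves is quicker, but a self-set threshold can be painful on most test trials, probably in part because shocks hurt less when people control them.
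4. Run acquisition (10 minutes), with 20 cued movements per direction in random order, counterbalancing the painful direction. After every shock, ask "painful or not?" and collect an intensity rating.
5. Test (20 minutes) with 40 trials per direction, half intermediate and half as before to limit extinction. Allow about 12 seconds per trial, with breaks.
6. Collect expectancy and fear ratings for each direction, then debrief (5 minutes).

In the application, state the maximum current and shock count, the right to stop instantly, and that the intermediate shocks are concealed until debriefing. Have the stimulator checked for human use and get hands-on training.

In pilots, run the full task and aim for 30 to 70% of intermediate shocks being called painful overall. If that drifts, adjust between blocks, identically for both directions.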